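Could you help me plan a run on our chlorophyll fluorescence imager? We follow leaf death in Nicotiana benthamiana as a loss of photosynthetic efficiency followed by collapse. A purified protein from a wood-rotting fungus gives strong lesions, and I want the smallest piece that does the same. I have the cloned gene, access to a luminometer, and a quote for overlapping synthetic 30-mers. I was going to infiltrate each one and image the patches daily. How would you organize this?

Order the peptides to measure reactive oxygen species (ROS), but make carrier fusions for the imager. A segment can trigger ROS and leave tissue alive as a free peptide, yet kill when attached to maltose-binding protein (MBP). However sensitive your camera is, peptides alone could make you discard the right region.

1. Screen the 30-mers on leaf discs with luminol at 1 µM, and retry negatives at 10 µM. Trim the overlap of the active ones, comparing half-maximal concentrations (EC50), to define a core.

2. Express that core, the core plus four native residues per side, and successive truncations in E. coli with an N-terminal His-MBP carrier. Purify on nickel resin and keep the carrier on.

3. Titrate the full-length protein from about 1 nM to 1.5 µM. Use every fusion at one molarity well above its EC50 for death. If that is in the tens of nanomolar, 1 µM is reasonable.

4. Put identically purified MBP and the full-length fusion on every leaf. Compare exactly the same core free and fused, since the discrepancy is known from only one family. If your free core kills reliably, you can map with peptides.

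5. Image on days two to five in three independent experiments. Confirm collapse by eye, because living tissue under stress also loses efficiency.

6. Accept a negative only when the fusion repeatedly looks like MBP while a longer one kills. Check its mass, as a lost insert barely shifts a gel band.

7. Replace core residues with alanine one at a time, using fusions for death and peptides for ROS. Shared essential residues support one epitope. Confirm that inactivating changes remove both responses in the whole protein.

Give the readout, format and dose with each minimum. A lesion from a fusion does not establish that the segment works alone.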